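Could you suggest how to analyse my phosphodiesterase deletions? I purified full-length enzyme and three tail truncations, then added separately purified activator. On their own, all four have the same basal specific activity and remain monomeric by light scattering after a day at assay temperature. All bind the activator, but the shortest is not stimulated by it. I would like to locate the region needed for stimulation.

Carry on with mixing. Co-expression becomes necessary when a truncation may have lost its ability to work through being made without a protective partner. Yours retain normal basal activity and stay monomeric alone, so they have come through purification in working order.

At equal enzyme concentration, titrate activator to saturation, including an activator-only blank. Divide each plateau rate by that construct's basal rate, and measure substrate kinetics. If the shortest remains unstimulated, the segment separating it from the next longest is needed for stimulation in vitro.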